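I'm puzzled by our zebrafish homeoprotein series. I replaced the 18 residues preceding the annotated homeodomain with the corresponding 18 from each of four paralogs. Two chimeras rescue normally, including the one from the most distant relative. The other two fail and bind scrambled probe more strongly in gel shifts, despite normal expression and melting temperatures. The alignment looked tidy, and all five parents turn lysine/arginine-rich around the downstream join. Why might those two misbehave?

I suspect your downstream join has altered the homeodomain's N-terminal arm or the basic residues just before it. This region contacts the minor groove and contributes to specificity, and it can extend beyond the annotated boundary. If a donor's lysine/arginine run starts earlier than the host's, an 18-for-18 swap imports the extra basic residues, however tidy the alignment looks. Even one could increase nonspecific binding without changing stability, regardless of relatedness.

The other good candidate is that those two segments simply carry more positive charge overall. Loss of a cofactor motif could prevent rescue, but explains the scrambled probe less well.

Mark the whole basic run in each parent and align the runs at both ends, putting a gap inside the shorter ones. Compare each chimera's run with the host's in sequence, length and charge, then compare the net charge of each insert. An altered run in just the two failures implicates the join, whereas higher charge elsewhere suggests general stickiness.

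Rebuild both failures, ending the donor segment just before its basic run and resuming at the first residue of the host's, even if the protein's length changes. Test them beside the originals and wild type at matched expression. If they remain sticky, change the surplus donor basic residues to glutamine, or swap half the segment at a time. Before injecting, titrate specific and scrambled cold competitor against labelled specific probe. Introducing the suspect feature into a working chimera would make a convincing final test.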